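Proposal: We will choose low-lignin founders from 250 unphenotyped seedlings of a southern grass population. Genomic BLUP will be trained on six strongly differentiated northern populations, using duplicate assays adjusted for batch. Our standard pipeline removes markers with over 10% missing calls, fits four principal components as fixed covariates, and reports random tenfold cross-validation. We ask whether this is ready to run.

Review: The pipeline estimates unrestrained coefficients in one set of material and applies them to quite different material. Wherever that is done, a direction with little variation in the original data gets a noisy coefficient, which can dominate predictions for cases that vary widely along it.

A component that mostly distinguishes southern seedlings from each other would be such a direction. Its slope, learned from slight northern differences, could reshuffle the candidates and put high-lignin plants among the founders. This probably explains why fixed components usually change little but sometimes remove much of the accuracy. The tenfold report could look excellent regardless, because its test plants always have their own population in training.

I recommend a revision first. Make an intercept-only GBLUP the default, with northern and southern plants in the same relationship matrix. Omit a population factor too, as it commonly brings a smaller loss. Experience differs among groups, so compare these specifications by dropping each northern population in turn and measuring accuracy within it. Report the largest loss beside the mean, and depart from the default only for consistent improvement. Finally, subtract the leading components' contribution from the matrix, and treat the ranking cautiously if few north-south links remain.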